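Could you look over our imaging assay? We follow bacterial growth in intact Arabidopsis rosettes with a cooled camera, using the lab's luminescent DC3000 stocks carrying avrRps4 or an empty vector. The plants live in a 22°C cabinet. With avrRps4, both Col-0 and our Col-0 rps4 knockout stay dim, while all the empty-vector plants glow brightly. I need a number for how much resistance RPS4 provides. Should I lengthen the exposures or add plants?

Longer exposures and more plants are the natural first move, but there may be almost no difference to detect. At 22°C, backup resistance, partly from Columbia's SNC1 gene, can protect the knockout about as well as wild type. At 24°C that backup can fail while RPS4 still works, leaving the knockout fully susceptible. I would change the cabinet first.

1. Raise and infect a new batch at 24°C, with a matched batch at 22°C. Stay well below 28°C, where wild type loses resistance too.
2. Keep light and humidity equal, log temperature beside the rosettes, and make trips to the camera brief.
3. Give both genotypes both strains, and calibrate luminescence against plate counts.
4. For each genotype, subtract mean log10 signal with avrRps4 from mean log10 signal with empty vector. The Col-0 value minus the knockout value is RPS4's nonredundant contribution at that temperature.

Laboratories have had mixed results with this window, so confirm in an independent run that Col-0 stays dim at 24°C while the knockout brightens.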